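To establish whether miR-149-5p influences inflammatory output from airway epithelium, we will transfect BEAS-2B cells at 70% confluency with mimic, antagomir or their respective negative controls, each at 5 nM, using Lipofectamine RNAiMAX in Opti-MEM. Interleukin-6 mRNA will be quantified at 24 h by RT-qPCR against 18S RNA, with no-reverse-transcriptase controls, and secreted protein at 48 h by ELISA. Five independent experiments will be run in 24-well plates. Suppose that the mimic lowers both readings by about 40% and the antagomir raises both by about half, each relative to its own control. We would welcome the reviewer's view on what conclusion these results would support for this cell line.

Let's imagine our conclusion proved wrong despite clean controls. What could they have missed? The negative controls match the lipid and RNA dose, but not sequence-specific toxicity. If the mimic killed cells, we would collect less IL-6, and if the antagomir stressed them, we might collect more.

To explain the ELISA, though, we would need to lose roughly 40% of the cells, which would be conspicuous and is unlikely at 5 nM. Cell loss alone also wouldn't lower IL-6 mRNA relative to 18S at 24 hours. We would need the two oligomers to produce opposite artefacts, each appearing in both message and protein. Off-target seed matching by the mimic has a similar weakness, since it doesn't explain why blocking the endogenous miRNA gives the reverse effect. Regulation by miR-149-5p accounts for all four readings much more simply.

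We can therefore conclude that miR-149-5p restrains IL-6 mRNA abundance and secretion in BEAS-2B cells under these culture conditions. The antagomir shows that the endogenous miRNA is already active, and the mimic shows that further suppression is possible. Whether it acts on the IL-6 transcript directly or through an upstream regulator remains open, as does its effect on other inflammatory mediators.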